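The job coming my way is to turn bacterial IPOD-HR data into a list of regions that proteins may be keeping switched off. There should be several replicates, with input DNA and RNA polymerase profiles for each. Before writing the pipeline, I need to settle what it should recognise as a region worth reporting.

Silent DNA can score below zero in these data. It does in at least one *Vibrio cholerae* strain, across some AT-rich stretches that overlap H-NS sites, so looking only upward loses candidates. I need to check my organism for the same behaviour.

I will call long domains of either sign and list them apart. For each negative one, I will ask whether it is reproducibly depleted before polymerase subtraction, whether input coverage is good and whether polymerase is low. Only with three yeses will I report it as possibly silenced.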